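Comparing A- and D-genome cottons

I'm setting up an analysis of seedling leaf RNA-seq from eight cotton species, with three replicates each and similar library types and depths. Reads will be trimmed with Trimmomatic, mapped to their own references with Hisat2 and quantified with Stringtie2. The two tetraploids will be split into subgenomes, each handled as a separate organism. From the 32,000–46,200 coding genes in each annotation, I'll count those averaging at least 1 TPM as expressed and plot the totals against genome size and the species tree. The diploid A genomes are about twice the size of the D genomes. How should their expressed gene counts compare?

Consider what a leaf cell in an A-genome seedling has to do. It carries about twice the DNA of its D-genome relative, but most of the extra is retrotransposon sequence, largely methylated and silent. From minute to minute it photosynthesises, respires, builds walls and maintains itself using essentially the same inherited set of genes. The extra DNA gives it neither twice the coding genes nor a reason to switch more of them on.

Your cutoff could matter, because a transcript made only occasionally, or only in a rare cell type, may fall just above 1 TPM in one species and just below in another. That could reorder species with similar totals. To hide a twofold difference, though, the A genomes would need many thousands of additional active genes sitting just under the threshold, which is implausible for such close relatives in the same tissue. Similar depths help, and treating each subgenome separately, with TPM summing to a million within each, keeps the tetraploids on the same scale.

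The cell also responds to time of day and to being cut and held before freezing. Wound transcripts rise within minutes, but most of its existing RNA remains through a normal harvest. Such responses change the abundance of particular transcripts much more than the total number detected. My rough expectation is a net shift of hundreds of genes, perhaps a thousand or so, which would not alter the broad comparison.

You should expect similar expressed gene counts in the A and D genomes, roughly 20,000 to 26,000 each, with the tetraploid subgenomes in about the same range. The plot against genome size should be nearly flat. Your plan is suitable for showing that, though I wouldn't read evolutionary meaning into small differences in rank, which can reflect the annotations and the cutoff.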